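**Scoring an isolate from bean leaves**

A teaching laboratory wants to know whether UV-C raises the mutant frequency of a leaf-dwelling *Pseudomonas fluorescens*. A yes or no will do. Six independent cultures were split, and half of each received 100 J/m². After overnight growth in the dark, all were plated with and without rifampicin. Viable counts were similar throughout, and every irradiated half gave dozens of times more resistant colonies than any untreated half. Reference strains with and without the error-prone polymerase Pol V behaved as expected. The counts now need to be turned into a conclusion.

Analyse these counts in the ordinary way. A single exposure of 100 J/m² causes trouble when it produces little or no increase. Mutants must survive to be counted, so heavy killing may hide a response, and overnight growth then conceals the loss. Such a result cannot be interpreted until lower doses have been tried.

Here, however, every irradiated sample shows a large increase. The response has plainly not been hidden, and the question can be answered without further exposures.

1. Convert each colony count to cells per millilitre by dividing it by the volume plated, in millilitres, and by the dilution, expressed as a fraction.
2. For each sample, divide resistant cells per millilitre by viable cells per millilitre. This is the mutant frequency.
3. Find the median frequency of the six irradiated samples and that of the six untreated samples. Medians are appropriate because an early spontaneous mutation can give one culture an unusually high count.
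4. Divide the irradiated median by the untreated median to obtain the fold induction.
5. Apply a rank-based test. The Wilcoxon signed-rank test suits paired halves of the same cultures. Correct for multiple comparisons if you test several strains.
6. Calculate induction for the two reference strains in the same way, and present it alongside that of the isolate.
7. Report that the isolate is UV-mutable, giving the induction and the dose. Include immediate survival if it was measured, and otherwise say that it was not. The overnight viable counts cannot stand in for it.

Keep the conclusion within those bounds. The fold induction applies to 100 J/m² and may be less than the largest response the isolate can give. It also does not identify the polymerase responsible, which would take genetic evidence such as deletion and complementation. Neither qualification changes the laboratory's answer, which is yes.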